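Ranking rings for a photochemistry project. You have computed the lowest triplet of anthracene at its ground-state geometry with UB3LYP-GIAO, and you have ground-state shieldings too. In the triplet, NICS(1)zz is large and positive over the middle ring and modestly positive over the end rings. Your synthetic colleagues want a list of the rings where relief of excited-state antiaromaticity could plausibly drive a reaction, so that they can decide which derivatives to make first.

Check the end rings before listing them. In small acene triplets, UB3LYP runs roughly 10–30 ppm more positive than full π-space CASSCF, which includes nondynamic correlation. A ring can therefore seem to have antiaromaticity to relieve when it has none, even with ⟨S²⟩ close to 2.

To fix this, run state-optimized CASSCF(14,14)-GIAO/6-311G(d) in Dalton at the same geometry. Confirm T1 by its symmetry and leading configurations. Take −σzz at 1 Å above each ring center, with z normal to the ring, using the orbital contribution only. List only rings that remain clearly positive. Expect the middle ring to qualify and the end rings to be nonaromatic, within a few ppm of zero.

For derivatives too costly to treat this way, add UHF-GIAO with matching geometry and basis, since it usually errs in the opposite direction. Keep labels that both methods support, and mark modest values of opposite sign as probably nonaromatic.

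The bias is poorly characterized beyond the smallest acenes, so check each derivative instead of subtracting a constant. This ranking does not apply to excited-singlet reactions.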